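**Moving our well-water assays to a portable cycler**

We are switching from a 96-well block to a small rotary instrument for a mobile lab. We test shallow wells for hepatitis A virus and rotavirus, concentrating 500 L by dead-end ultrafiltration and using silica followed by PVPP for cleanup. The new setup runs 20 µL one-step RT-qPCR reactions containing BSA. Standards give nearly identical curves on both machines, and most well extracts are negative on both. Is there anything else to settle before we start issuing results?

A Ct from a water concentrate depends both on how much RNA is present and on how well the enzymes work in that extract. Humic material is concentrated with the virus and can persist through silica and PVPP. Two machines can therefore agree on the same false negative, and clean standards will not reveal it.

Your BSA may be doing very little about this. The main thing to add is T4 gene 32 protein (gp32), a single-strand binding protein that seems to aid reverse transcription. It can bring an inhibited RNA signal forward by five cycles or more, where BSA manages about one at best. Experience varies from lab to lab and the doses are only starting points, so verify it with your kit.

1. Prepare the mix with gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL final. Each 20 µL reaction takes 0.05 µL of 10 mg/mL gp32 and 0.4 µL of 20 mg/mL BSA, so pipette them in bulk. Begin with 4 µL of template, and run standards in this mix too. Leave out betaine and GC-rich enhancers, which can wreck RNA reactions.

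2. Add a known amount of target RNA to your most troublesome extracts and to clean water. Test neither protein, each alone, and both, with at least three replicates in a single run.

3. Take ΔCt as extract Ct minus water Ct, correcting for any virus already present. Fold suppression is about (1 + E)^ΔCt, with efficiency E expressed as a fraction. Adopt whichever mix fails least and lags least.

4. Continue spiking every well sample, however clear it looks. Check hepatitis A virus and rotavirus with their own assays, since a generic control can look acceptable while your target is suppressed.

5. When the lag is over about two cycles, clean the extract further or dilute it, then repeat. A tenfold dilution sacrifices about 3.3 cycles, which is why the proteins come first. If a negative is still inhibited, issue it as inconclusive.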